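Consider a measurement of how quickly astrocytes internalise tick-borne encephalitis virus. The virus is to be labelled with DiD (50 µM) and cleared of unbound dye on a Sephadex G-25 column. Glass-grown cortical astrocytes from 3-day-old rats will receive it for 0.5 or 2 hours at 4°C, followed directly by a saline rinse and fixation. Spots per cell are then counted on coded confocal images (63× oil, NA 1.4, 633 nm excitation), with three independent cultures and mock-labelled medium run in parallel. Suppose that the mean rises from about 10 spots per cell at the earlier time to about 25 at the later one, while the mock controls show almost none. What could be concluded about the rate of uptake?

Let's start with what makes a spot. DiD in a viral envelope fluoresces whether the particle is on the plasma membrane or inside an endosome. A saline rinse removes free virus but leaves much of the bound virus, and nothing here strips or quenches it. We are therefore counting cell-associated particles. Dye aggregates could also pass through G-25 and look like virus, but the nearly empty mock controls make them an unlikely source of 10 to 25 spots.

How many of those particles could be inside? The cells stay at 4°C and are then fixed without warming. At that temperature endocytosis is essentially arrested while binding continues, which is why chilling is used to load the surface before synchronised entry. If there were no uptake at all, we would still expect counts to climb as virus diffuses to the cells and attaches. A 2.5-fold rise over four times as long fits that comfortably.

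Could confocal sectioning separate inside from outside? Our axial resolution is roughly 0.6 to 0.8 µm, the virion is about 50 nm across, and much of a spread astrocyte is only around a micrometre thick or less. A surface particle can easily appear to lie within the cell.

So we can conclude nothing about the rate of uptake. The increase, about 10 spots per cell per hour, most likely describes net attachment in the cold. To measure entry, we should bind at 4°C, wash, shift to 37°C and fix at intervals such as 0, 5, 15, 30 and 60 minutes. Staining with an anti-envelope antibody without permeabilisation would mark external particles, so we could follow the fraction that is DiD-positive but antibody-negative, using cells kept cold as the baseline.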